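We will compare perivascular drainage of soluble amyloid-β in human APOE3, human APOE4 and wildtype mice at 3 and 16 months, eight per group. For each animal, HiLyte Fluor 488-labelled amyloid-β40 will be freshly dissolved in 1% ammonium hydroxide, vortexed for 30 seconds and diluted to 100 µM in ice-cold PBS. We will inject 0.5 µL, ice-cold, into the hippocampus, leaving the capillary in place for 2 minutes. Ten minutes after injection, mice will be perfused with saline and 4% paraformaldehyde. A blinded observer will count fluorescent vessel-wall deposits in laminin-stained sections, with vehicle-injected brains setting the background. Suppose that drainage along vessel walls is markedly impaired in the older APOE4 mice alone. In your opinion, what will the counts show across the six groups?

Each injection delivers 50 pmol of peptide. Some could aggregate in the tube, but fresh alkaline dissolution and cold dilution should keep amyloid-β40 largely soluble, and any preformed aggregates would mostly lodge at the needle track in every group.

In tissue, the peptide can diffuse, reflux, enter cells, cross into blood or travel along vessel walls. Ten minutes limits degradation and uptake. Perfusion and staining then remove some free peptide, while fixation preserves what is bound or aggregated. The count therefore represents peptide left behind.

This raises two concerns. Impaired drainage could keep tracer out of the walls and lower the count. However, a concentrated bolus reaches nearby vessels by diffusion and injection pressure, so entry would have to be almost blocked, and slow removal more plausibly favours deposition. ApoE4 or altered basement membrane could also retain peptide independently of flow. That might raise counts in young APOE4 mice, but would need to rival a marked drainage defect to erase the pattern.

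The likeliest result is that 16-month APOE4 mice show the most deposits, with the other five groups lower and broadly similar, though above vehicle background. The excess will indicate vascular retention without measuring how much drainage has slowed.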